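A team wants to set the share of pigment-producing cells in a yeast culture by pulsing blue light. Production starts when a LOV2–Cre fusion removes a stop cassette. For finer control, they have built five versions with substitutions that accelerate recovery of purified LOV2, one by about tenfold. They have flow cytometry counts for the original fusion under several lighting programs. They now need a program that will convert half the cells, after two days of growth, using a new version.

**1. Most people would first multiply the parent's off-rate by ten and calculate a schedule. Why does that fall short?**

It assumes that only the lit state's lifetime has changed. Recovery mutations often raise dark activity or abolish the light response. Excision is irreversible, so two days of leak could overshoot the target before the lamp comes on. Even in a working switch, tenfold may shrink to roughly twofold. The evidence comes mainly from one fusion and other reports are mixed, so the team must check its own versions.

**2. What must be measured before any schedule is calculated?**

Above all, grow every version beside the parent, with and without light, for matching times that include the two days. Discard leaky or unresponsive ones. Fix the temperature, since warming can increase recombination severalfold. Measure the ceiling with saturating illumination, because plasmid loss can prevent full conversion. Report the dark fraction separately from induction, (light − dark)/(ceiling − dark).

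Then pulse the survivors at periods of 10 and 60 seconds, with 10–50% illumination. Faster reversion shows as a lag that disappears when dark gaps shorten. A persistent lag suggests a weaker enzyme.

**3. How do those measurements give the program?**

Model the active fraction as dp/dt = kon(1 − p) − koff·p. Here kon is proportional to intensity, about one per second in bright light. With saturated DNA sites, the rate R is R0 times the binomial probability that at least x of four subunits are active. Induction is 1 − exp(−∫R dt). This model omits dark activity, so it suits only tight variants.

Fit koff and R0 for each variant. Repeat across x, confirm that the parent deactivates in tens of seconds, and prefer mutant-to-parent ratios, because absolute koff depends on x. Finally, choose a program predicting an induction of (0.5 − dark)/(ceiling − dark), and verify it in culture.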